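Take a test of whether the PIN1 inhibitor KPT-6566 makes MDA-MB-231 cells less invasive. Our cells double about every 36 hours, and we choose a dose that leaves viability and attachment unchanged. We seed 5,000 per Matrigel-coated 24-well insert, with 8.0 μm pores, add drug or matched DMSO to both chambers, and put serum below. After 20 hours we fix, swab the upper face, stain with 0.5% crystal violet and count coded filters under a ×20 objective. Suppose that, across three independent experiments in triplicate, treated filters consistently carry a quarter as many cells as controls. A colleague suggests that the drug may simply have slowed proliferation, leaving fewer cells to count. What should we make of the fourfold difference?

We can put a ceiling on what proliferation could contribute. With a doubling time of 36 hours, control cells can multiply by about 2^(20/36), or roughly 1.5-fold, during the assay. That is a generous allowance, since freshly trypsinized cells take time to settle and resume cycling. If the drug stopped every division from the moment of seeding, and did nothing else, treated filters would still carry about two-thirds as many cells as controls. We see a quarter.

For growth arrest alone to open a fourfold gap, the controls would have to double twice, which takes about 72 hours, and we fix at 20. Even if we grant our colleague complete arrest and correct the counts accordingly, a difference of roughly 2.7-fold remains. Any partial slowing of the cycle would leave us closer to the full fourfold.

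We also chose a dose that leaves viability and attachment unchanged, so both sets of inserts start with comparable numbers of living, adherent cells. The filters were counted under code, and the difference held across three independent experiments. We therefore have no need to repeat the work with a division blocker before interpreting it.

Slower proliferation cannot account for this result. KPT-6566 makes MDA-MB-231 cells substantially less able to invade through Matrigel at this dose, and we report about 75% fewer invaded cells at 20 hours.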